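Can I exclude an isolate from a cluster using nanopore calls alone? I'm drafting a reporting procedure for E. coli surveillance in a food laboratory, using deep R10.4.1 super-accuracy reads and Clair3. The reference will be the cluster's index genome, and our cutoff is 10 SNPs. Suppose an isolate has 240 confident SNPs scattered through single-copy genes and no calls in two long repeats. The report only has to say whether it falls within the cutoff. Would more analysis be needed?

No further analysis would be needed, because that isolate is already well outside your cutoff.

Empty stretches in a variant file matter when a conclusion relies on a repeat matching the reference. In one long, variant-dense E. coli repeat pair, Clair3 and most other callers miss real SNPs despite deep, accurate reads, making the strain seem closer to the reference than it is. If you had to certify your two repeats as identical, you would need reads anchored in unique flanking sequence to support that along each copy.

Your decision rests on 240 confident SNPs in single-copy genes, where standard Clair3 calls are appropriate. Anything missed in the repeats could only increase the distance. Whether they conceal no differences or several dozen, the isolate exceeds 10 SNPs by a wide margin, so neither Medaka nor an assembly of those regions could change the answer.

Keep your normal pipeline and quality filters, and report such an isolate as outside the cluster, with at least 240 SNPs separating it from the index genome.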